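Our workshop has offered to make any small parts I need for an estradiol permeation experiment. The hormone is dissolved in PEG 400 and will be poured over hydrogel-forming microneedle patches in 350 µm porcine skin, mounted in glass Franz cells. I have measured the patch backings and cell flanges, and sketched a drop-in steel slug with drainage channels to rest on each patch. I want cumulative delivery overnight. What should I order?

Ask for 0.5 mm steel spacer rings and rigid perforated discs wide enough to be gripped by your flanges. Insert each patch into the skin inside a ring, cover it with a disc, and clamp the donor down over both. Pour last.

The ring provides swelling room while the disc prevents lifting. Your free-standing slug could allow the needles to withdraw before absorbing skin moisture, and unswollen needles pass no estradiol. The design has had little testing, so confirm that one prototype keeps your needles embedded and swollen before ordering more.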